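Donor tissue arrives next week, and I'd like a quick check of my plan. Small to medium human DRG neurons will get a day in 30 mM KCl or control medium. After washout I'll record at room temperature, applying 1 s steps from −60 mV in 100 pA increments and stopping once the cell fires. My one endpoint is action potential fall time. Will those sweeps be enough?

Yes. Stopping there causes trouble when you are testing for lost excitability, because KCl-treated human neurons need larger ramps and fire less at four times rheobase, often with no evident change in step threshold. You are measuring fall time, and the first spike at step rheobase already shows the narrowing that KCl produces in these cells.

Measure that spike's falling phase between the same landmarks in every neuron, keep filtering and capacitance compensation consistent, and compare groups with donor accounted for. Go ahead with the sweeps you have planned.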